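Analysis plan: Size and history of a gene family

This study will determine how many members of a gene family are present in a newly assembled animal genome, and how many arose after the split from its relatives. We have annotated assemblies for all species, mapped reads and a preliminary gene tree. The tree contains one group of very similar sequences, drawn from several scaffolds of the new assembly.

The natural first pass is to retain intact genes with normal read depth and call them paralogs. However, a host-like gene within a large, multicopy endogenous DNA virus passes both filters, and may have introns and conserved motifs. We will therefore establish what was repeated before counting.

We will align the flanks of the similar genes. Where similarity runs through neighboring genes, we will gather BLASTN matches and extend a consensus to both termini, aiming for three supporting loci throughout and allowing hundreds of kilobases. Protein and profile searches will test for viral polymerase, capsid and envelope genes.

After mapping the consensus back, with a cutoff chosen from the observed identities, we will calculate element copy number as nonoverlapping matched length divided by consensus length. We will compare this with half the number of element-host junctions and with the size of the gene clade.

Genes confirmed inside a viral element will be reported separately and omitted from duplication counts, while ambiguous fragments will remain unresolved. Every species will receive this screen before we assess allelism and duplication.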